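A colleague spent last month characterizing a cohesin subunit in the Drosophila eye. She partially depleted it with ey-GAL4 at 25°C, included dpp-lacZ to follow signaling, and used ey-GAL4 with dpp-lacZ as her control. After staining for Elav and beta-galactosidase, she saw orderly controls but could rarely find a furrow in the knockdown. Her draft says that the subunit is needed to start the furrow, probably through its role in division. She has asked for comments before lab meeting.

The draft needs the knockdown without dpp-lacZ before it can claim an initiation defect. This reporter can be harmless in normal discs yet abolish a furrow that would otherwise form and stall. Her control cannot reveal that. Extra dpp regulatory DNA might dilute Dpp autoactivation, but the idea is untested, and the insertion site or background could also be responsible. Whether her knockdown is susceptible remains open.

She should first repeat the cross to obtain driver controls and knockdowns, each with and without the reporter, all at 25°C and preferably as siblings. She should also check what the insertion duplicates or disrupts. Using Elav and tissue shape, she can then record how often a furrow appears, the eye field area, and Elav-positive area divided by field area. If the RNAi does more damage alongside dpp-lacZ, that chromosome is an enhancer.

The diagnosis should come from the reporter-free discs. Photoreceptors at the posterior midline would mean that the furrow did start, and delayed flanks would point toward faulty reinitiation at the lateral margins. A parallel set at 18°C may make this easier to see.

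For signaling, she should stain the same genotypes for phospho-Mad. If that is unaltered, the antagonistic Wingless pathway comes next, with any further reporter vetted in the same manner.

Her division argument also needs testing. She should plot severity against disc size and mitotic counts, and express P35 to see whether preventing apoptosis restores differentiation. Partial loss of a cell-cycle protein can disturb patterning separately from growth, even if deeper loss shrinks the eye.

Finally, a second, independent hairpin and a rescue transgene should confirm the reporter-free phenotype. She can keep dpp-lacZ for these conditions if it makes no difference to a knockdown that still has scope to get worse. If both versions lack furrows, she must weaken the knockdown and compare again.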